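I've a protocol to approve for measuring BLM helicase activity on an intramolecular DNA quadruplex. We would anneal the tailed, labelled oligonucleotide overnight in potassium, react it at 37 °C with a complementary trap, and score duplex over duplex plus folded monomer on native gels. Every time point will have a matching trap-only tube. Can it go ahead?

Most people would ask whether the trap opens the fold unaided, but the matching tubes will reveal that.

I'm less comfortable with converting everything captured into an amount of one precursor. Any other supplier raises the figure, and a blank needn't reproduce it. I remember that polymer biodegradation gets exaggerated when all carbon lost from solution is counted as eaten, although some probably just clings to the sludge.

Our DNA might also form intermolecular quadruplexes. If BLM opens those, we could get plenty of duplex with every monomer still folded, and leaving them out of the denominator would inflate the score further. For this enzyme and DNA, that's only a suspicion.

I'll approve it with changes. We'll run protein-free DNA annealed in potassium and in lithium, looking for a slow band that lithium weakens. Every species will go into each lane's total. Unfolding will be 1 − m(t)/m(0), with m the monomer's share, and must exceed the trap-only value across replicates before we attribute it to BLM.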